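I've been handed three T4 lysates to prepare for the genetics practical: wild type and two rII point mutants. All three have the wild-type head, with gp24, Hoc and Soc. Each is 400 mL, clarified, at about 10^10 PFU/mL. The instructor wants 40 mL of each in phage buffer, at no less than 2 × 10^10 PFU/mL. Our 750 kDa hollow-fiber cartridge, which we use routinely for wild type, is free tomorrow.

Can all three share one process? I would hesitate if any were a gp24 bypass strain that also lacked Hoc. That combination can lose infectivity during pumped filtration even though the membrane retains it. The evidence is limited, but I would put such a strain over a gravity size-exclusion column and pump it only after a pilot.

These stocks all have complete wild-type heads, however. The rII mutations change plaque appearance and growth on lambda lysogens, and they leave the particle's structure alone. As far as the cartridge is concerned, I have three batches of the phage it always handles. I'll use the routine process and expect our usual recovery.

Each lysate contains 400 mL × 10^10 PFU/mL, or 4 × 10^12 PFU. The class needs 40 mL × 2 × 10^10 PFU/mL, or 8 × 10^11 PFU, so a recovery of 20% will do.

Here is tomorrow's plan.

1. I'll flush the clean cartridge, equilibrate it with phage buffer, and save a sample of each input.
2. I'll concentrate the first lysate at our normal pressure and flow, then wash it with the usual number of buffer volumes.
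3. I'll collect the retentate a little below the target volume and bring it to 40 mL with a rinse of the circuit.
4. I'll sanitize and flush between strains, running wild type last, because carryover would spoil the students' complementation tests.
5. I'll plate inputs and products in replicate on E. coli B, which supports all three. Recovery is final titer times final volume, divided by starting titer times starting volume, and it goes in the batch record as always.
6. I'll refrigerate the stocks and check their titers before class.

I've booked the cartridge for all three.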